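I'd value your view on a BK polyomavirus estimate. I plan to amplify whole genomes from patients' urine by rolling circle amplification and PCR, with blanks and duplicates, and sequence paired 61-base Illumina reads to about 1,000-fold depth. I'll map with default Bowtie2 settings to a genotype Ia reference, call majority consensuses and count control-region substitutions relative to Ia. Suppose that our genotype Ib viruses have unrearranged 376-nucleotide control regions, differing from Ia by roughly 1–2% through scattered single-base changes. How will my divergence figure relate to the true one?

Let's start with what the reference could do to our count. We are mapping Ib reads onto Ia, so reads carrying differences are penalised, and losing them could pull the estimate downward. At 1–2% divergence, we expect about four to eight substitutions in 376 bases, or roughly one per read. Default end-to-end Bowtie2 accepts a score down to about −37 for 61 bases, which allows six high-quality mismatches. It also needs an exact 22-base seed, but tries several, and scattered changes will usually leave one intact. We would need tight clusters to lose most reads over a site. Even then, a patient with one dominant strain has essentially no Ia-matching reads to outvote the true base. Modest losses from 1,000-fold depth leave the consensus unchanged.

Next we ask whether the reference differs in anything besides substitutions. The commonly used Ia sequence, Dunlop, has a rearranged control region, with duplicated and missing blocks, which would spoil both the mapping and the comparison. Your premise of only single-base differences implies an archetypal Ia sequence, so we just confirm that this is the file we load. The genome is also circular, and coverage falls where a linear reference is cut, often beside the control region. Rotating the reference moves that dip out of the way.

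Finally, amplification errors would add differences, and nothing on the reference side cancels them. However, an error must reach half the reads to enter the consensus. That is implausible unless we start from very few templates, and the duplicates would expose it.

So we should recover the true consensus divergence, about 1–2%, with no appreciable downward bias and most likely the exact substitution count. Each substitution is worth about 0.27 percentage points, and the figure describes each patient's dominant virus.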